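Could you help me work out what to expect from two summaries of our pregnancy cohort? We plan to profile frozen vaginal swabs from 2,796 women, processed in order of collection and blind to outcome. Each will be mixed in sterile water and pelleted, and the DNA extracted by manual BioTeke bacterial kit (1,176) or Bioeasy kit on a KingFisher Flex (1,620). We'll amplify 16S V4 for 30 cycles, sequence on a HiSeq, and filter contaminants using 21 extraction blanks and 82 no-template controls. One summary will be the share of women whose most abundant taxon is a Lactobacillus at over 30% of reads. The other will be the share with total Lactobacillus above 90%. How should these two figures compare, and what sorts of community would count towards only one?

If your figures proved wrong despite clean blanks, I would look for selective DNA loss, which blanks cannot see. The kits may differ in how well they lyse thick-walled lactobacilli, and pelleting thawed material from water may discard DNA from fragile anaerobes. A twofold recovery bias would turn a true 90% Lactobacillus into about 82% or 95%. That is plausible and would move borderline women, so compare the figures by kit. However, strongly dominated samples would rarely change category, and the ordering would hold because both summaries use the same reads.

Expect the dominant-taxon figure to be higher, with the over-90% group almost entirely contained within it. Women counting only towards the first will have a leading Lactobacillus alongside substantial other bacteria, such as 60% L. iners with 30% Gardnerella and 10% other anaerobes.

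To count only towards the second, a woman would need over 90% Lactobacillus split among at least four taxa, none above 30%. That should be very rare, since one or two species usually predominate and V4 merges some close relatives. The gap will therefore essentially be the share of women with Lactobacillus-led but mixed communities.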